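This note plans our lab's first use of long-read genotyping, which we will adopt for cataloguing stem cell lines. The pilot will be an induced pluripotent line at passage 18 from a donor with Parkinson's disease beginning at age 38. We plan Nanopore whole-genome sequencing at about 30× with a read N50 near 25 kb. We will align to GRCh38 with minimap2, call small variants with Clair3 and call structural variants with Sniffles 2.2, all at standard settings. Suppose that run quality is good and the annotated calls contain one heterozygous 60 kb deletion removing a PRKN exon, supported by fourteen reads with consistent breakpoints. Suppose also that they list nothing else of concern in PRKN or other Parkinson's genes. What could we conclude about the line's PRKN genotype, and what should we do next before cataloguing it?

Fourteen reads with matching breakpoints at about 30× is close to the fifteen I would expect from one allele. That makes an alignment artefact or a minor subclone unlikely, so I accept the deletion. Its effect on the protein depends on the exon and reading frame.

The tempting conclusion is that the line is simply a heterozygous carrier. But PRKN disease is recessive, and onset at 38 with one deletion makes a second damaging allele a serious possibility. The donor could be an incidental carrier with another cause of disease, so I need to ask whether these calls could tell the two situations apart.

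A second coding substitution should have been found at this depth, although a deep intronic splice variant could be called and left unflagged. A large rearrangement worries me more. PRKN spans about 1.4 Mb and is prone to structural change. A duplication or inversion much longer than the reads appears through its junctions and, for a duplication, through depth. Sniffles at standard settings may filter out such an event, and annotation may overlook an inversion with a distant breakpoint. Good run quality and success with one deletion do not exclude either. The evidence could be in the alignments while the list looks clean.

Could the deletion have arisen in culture? PRKN lies in a fragile site, and a clonal change acquired by passage 18 would give the same read fraction. I think inheritance more likely given the history, but the line alone cannot establish it.

I would conclude that the line has one exon deletion, with the second allele unresolved. Before cataloguing, I would review the existing alignments across PRKN and its flanks independently of the filtered calls, examining depth and split or clipped reads, phased where possible. I would also test donor DNA, if available, by junction PCR. I am very confident of the deletion but unsure about the other allele, and even a clean review would warrant only “no second variant detected”.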